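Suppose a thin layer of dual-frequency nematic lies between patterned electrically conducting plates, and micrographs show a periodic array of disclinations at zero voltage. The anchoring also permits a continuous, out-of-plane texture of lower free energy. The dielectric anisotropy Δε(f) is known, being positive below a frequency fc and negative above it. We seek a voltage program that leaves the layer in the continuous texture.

The array is observable because it occupies a local energy minimum. Erasure must therefore move the director far enough that relaxation no longer leads back there.

The orientation-dependent electric energy density is −½ε₀Δε(n·E)², where n is the director, E is the rms field and ε₀ is the vacuum permittivity. Below fc, this favors vertical alignment. It does not guarantee removal of the array's structure, so low-frequency drive alone can permit partial recovery.

At fc this term vanishes, suggesting that nothing should happen. Here we need an empirical fact whose cause is unresolved: driving near fc produces strong director fluctuations that disrupt lines.

The order of operations follows. Disruption must precede vertical alignment, so frequency should decrease. Because fc rises with temperature, and heating scales roughly as fV², a fixed setting could miss it. We therefore sweep across it, for example from 3fc to 0.5fc at about 8 Vrms over tens of seconds. We then hold until the layer is largely upright and without lines, and switch off.

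This argument predicts no success rate, so confirm over repeated cycles that the relaxed layer contains no periodic patches.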